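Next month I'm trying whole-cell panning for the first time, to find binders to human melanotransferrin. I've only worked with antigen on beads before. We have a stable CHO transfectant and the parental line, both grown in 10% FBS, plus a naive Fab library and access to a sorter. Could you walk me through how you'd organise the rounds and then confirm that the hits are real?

I'd run three rounds, depleting on parental CHO each time. First sort the transfectant for high expression, and harvest with EDTA to preserve epitopes.

Block about 10¹² phage in PBS with 2% BSA, avoiding milk and serum, which contain transferrin relatives. Deplete twice on 10⁷ washed parental cells, then incubate with 10⁷ transfectants for an hour at 4°C. Wash five times, rising to ten later, and elute with 100 mM triethylamine for ten minutes before neutralising.

Track output on both lines. If CHO binders dominate, switch to transfected HEK293 cells, or sort labelled transfectants from excess parental cells.

Screen around 200 clones from rounds two and three by flow against both lines, then sequence. Confirm purified Fabs on SK-MEL-28 cells, which express melanotransferrin naturally, looking for lost staining after knockdown. Depletion doesn't rule out binding to related proteins, so also test by ELISA against human transferrin and lactoferrin, plus bovine transferrin, which can carry over from the FBS.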